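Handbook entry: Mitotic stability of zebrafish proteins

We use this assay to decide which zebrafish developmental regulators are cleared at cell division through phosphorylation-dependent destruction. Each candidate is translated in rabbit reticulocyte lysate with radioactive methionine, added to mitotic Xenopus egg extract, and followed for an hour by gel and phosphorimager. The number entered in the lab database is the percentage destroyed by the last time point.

1. Split the translation. Lysate kinases may already have phosphorylated the protein, hastening its conversion in extract to a hyperphosphorylated form that escapes destruction.
2. Incubate one portion with alkaline phosphatase beads for 30 minutes at 37°C, leaving the other untreated. Soluble enzyme would disturb the extract.
3. Pass both through desalting spin columns to remove beads and free label.
4. Assay both in the same extract, summing all bands. More complete loss after treatment suggests that direct addition underestimates destruction.
5. Skip future treatment if they agree. The evidence comes from one protein, so check each candidate.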